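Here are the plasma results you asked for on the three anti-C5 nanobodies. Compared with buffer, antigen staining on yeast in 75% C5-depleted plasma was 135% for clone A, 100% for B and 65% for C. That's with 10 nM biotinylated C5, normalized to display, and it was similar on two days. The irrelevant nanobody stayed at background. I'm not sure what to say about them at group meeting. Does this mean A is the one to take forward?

Not on this alone. A's 135% may be an assay effect. With biotinylated antigen and streptavidin-PE, near-physiological albumin can raise binders' signals while non-binders stay at background. If plasma does that here, A could simply be unaffected, B partly inhibited and C worse than it looks.

That isn't established for plasma, so check with an unrelated C5 binder that doesn't bind albumin, ideally from another scaffold. If it rises like A, read A's result as retained binding. Dividing each clone's percentage by the reference's gives a rough correction, but assumes an equal boost, so match occupancy where possible and confirm with a second reference.

For now I'd take both A and B forward. Each percentage is relative to that clone's own baseline, so even C could have the highest signal in plasma. Check the absolute display-normalized values before ranking them.

The clean irrelevant control argues against general stickiness, and the differing responses suggest something clone specific too:

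- A may recognize a form of C5 that plasma favours, through a conformational change or a binding partner. Alternatively, plasma may reduce antigen loss to plastic, which could boost A while leaving an already saturated B unchanged.
- B may be unaffected, although 10 nM could also hide some lost affinity if it is well above the Kd.
- C may be competing with a plasma protein for its epitope, or cross-reacting with one. Residual unlabelled C5 could also compete, so check the depletion specification. Normal plasma contains roughly 400 nM, so even 1% remaining matters here.

Look at the antigen and display channels separately too. If plasma lowers A's tag staining, the ratio rises without any extra binding.

Next I'd titrate all three and the reference from about 0.1 to 100 nM in buffer containing 0.1% BSA and in depleted plasma, with a no-antigen plasma control for each clone. If A's boost disappears with carrier protein and low-binding plastic, the buffer value was artificially low. If it persists in A alone, try a second plasma lot. Choose on apparent Kd in plasma, fitting each plateau separately, and, if you want an inhibitor, on a haemolysis assay with soluble nanobody.

For group meeting, you could say: "All three bind C5 in 75% depleted plasma. Across two days, B's signal was unchanged, A's about a third higher and C's about a third lower. Plasma may inflate these signals, so A and B are provisional leads, and titrations alongside a reference binder will decide the ranking."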